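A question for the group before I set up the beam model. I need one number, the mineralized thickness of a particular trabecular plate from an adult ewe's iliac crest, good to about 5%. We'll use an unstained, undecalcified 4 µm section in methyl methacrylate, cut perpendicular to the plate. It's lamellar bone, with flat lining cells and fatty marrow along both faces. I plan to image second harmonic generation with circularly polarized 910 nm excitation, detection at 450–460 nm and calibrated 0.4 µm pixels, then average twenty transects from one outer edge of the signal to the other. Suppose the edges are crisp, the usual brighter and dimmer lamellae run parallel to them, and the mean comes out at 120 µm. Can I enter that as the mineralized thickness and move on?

Second harmonic signal comes from fibrillar collagen whether or not it is mineralized, so the outer edges could include osteoid. On a forming surface, a typical seam of around 10 µm would exceed the 6 µm tolerance by itself. Here, however, both faces carry flat lining cells against fatty marrow, which indicates resting surfaces. These typically have an unmineralized collagen layer of about 1 µm or less, so both faces together should add under 2%. Fat and lining cells contribute essentially no signal, and no fibrous tissue is described that could extend the edge.

Processing could change the width before imaging, but undecalcified bone retains its mineral and shrinks very little in methyl methacrylate. Sectioning could split or fold the plate, although that should appear as gaps or disturbed lamellae, rather than crisp edges with parallel layers. An oblique cut would inflate the thickness, but this one is perpendicular.

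During imaging, an outer lamella could be missed because of its fibril orientation. Circular polarization removes the dependence on direction within the section plane. Fibrils pointing out of that plane remain dimmer, but the dim lamellae are visible here and the boundaries are sharp, so a hidden layer is unlikely. The 450 to 460 nm band brackets the expected 455 nm harmonic and rejects most autofluorescence, with no stain to add a competing signal.

Finally, an error of one pixel at each edge totals 0.8 µm, well within tolerance. Twenty transects adequately average local variation, and differences among plates are irrelevant because the model concerns this particular one.

With high confidence, the measurement meets the 5% requirement. Enter 120 µm as the mineralized thickness and move on.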